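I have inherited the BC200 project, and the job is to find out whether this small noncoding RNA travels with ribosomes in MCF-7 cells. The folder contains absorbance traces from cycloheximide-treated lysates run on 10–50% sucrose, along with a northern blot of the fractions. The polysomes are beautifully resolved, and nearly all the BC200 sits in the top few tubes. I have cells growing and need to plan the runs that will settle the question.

My priority is to fix the living cells hard, starting around 2% formaldehyde for 10 minutes at room temperature. A labile complex can come apart during lysis and spinning while the trace stays perfect, so that blot cannot prove BC200 is free. The gentle fixation used for translation factors could miss it too.

Cells fixed this heavily resist lysis. After quenching with 100 mM glycine and washing, I will sonicate them on ice in detergent buffer, five times for 10 seconds at about 30% output. Fixed polysomes survive that.

The dose comes from work on one RNA in one cell line, so I need my own series of 0, 0.5, 1, 2 and 3%. For each gradient, I will divide BC200 at 40S and heavier by total BC200. I will settle where that share plateaus, or at the last dose that lyses efficiently, and put up with wider peaks.

To check for bystander capture, I want eIF3 still concentrated at 40S and an unfixed pull-down that agrees. My write-up will claim comigration only.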